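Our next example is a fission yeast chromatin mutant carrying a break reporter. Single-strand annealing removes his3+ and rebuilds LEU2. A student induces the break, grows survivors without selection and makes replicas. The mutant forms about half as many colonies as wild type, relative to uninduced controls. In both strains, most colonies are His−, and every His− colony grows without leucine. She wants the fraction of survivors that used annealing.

Go ahead and divide the His− Leu+ count by all colonies, with the usual correction for uninduced background. When would that mislead you? It would if some colonies had lost the first marker yet failed to grow on the second replica, because those can carry a perfectly good annealing product. You would have to sequence them before naming their pathway. Here, every colony that lost histidine prototrophy grew without leucine, so there is nothing in that class to reassign. Her plate counts answer the question, and she reports the lower survival separately.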